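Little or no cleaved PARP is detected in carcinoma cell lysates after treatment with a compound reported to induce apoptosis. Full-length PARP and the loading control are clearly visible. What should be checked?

First check whether the floating cells were collected. Apoptotic carcinoma cells detach, so aspirating the medium and washing the plate can discard most of the cleaved PARP and leave a lysate of survivors. Spin the medium and washes at about 500 g for 5 minutes, and combine that pellet with the adherent cells.

If floaters were already included, check these in order:

1. Timing and dose may be wrong for this line. Try 6, 24, 48 and 72 hours at the reported concentration and at three and ten times that, using fresh compound. Confirm target inhibition if a marker exists.
2. The antibody may miss the fragment. Confirm that it recognizes the 89 kDa product as well as the 116 kDa protein, or use a cleavage-specific antibody suited to the species. Load 20 to 30 µg and take a longer exposure, since a small apoptotic fraction gives a faint band.
3. Extraction may be incomplete. PARP is nuclear, so use RIPA with protease inhibitors and sonication, or lyse directly in SDS sample buffer. This is less likely when the full-length band is strong.
4. The cells may be arresting or dying by another route. Reports of apoptosis often come from a more sensitive line, and a lower MTT or ATP signal does not establish death.

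The quickest way to separate these is to run a positive control alongside the time course, such as the same cells given 1 µM staurosporine for 4 to 6 hours, or overnight for resistant lines. If the control visibly dies but shows no fragment, suspect harvesting or detection. If it shows cleavage, the method works and the issue is the response to the compound.

If the blot stays negative, count cells and measure annexin V with a viability dye, with and without 20 µM Q-VD-OPh. Fewer cells without death indicates arrest, rescue indicates caspase-dependent death, and death despite the inhibitor suggests another mechanism.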